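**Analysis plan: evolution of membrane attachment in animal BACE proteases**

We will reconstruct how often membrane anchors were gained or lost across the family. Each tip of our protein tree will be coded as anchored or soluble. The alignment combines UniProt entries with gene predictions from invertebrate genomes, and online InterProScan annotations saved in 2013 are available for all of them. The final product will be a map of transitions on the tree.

Tip states will be established afresh before any reconstruction. The online service of that date is expected to have left terminal helices off BACE sequences identical to UniProt entries. Those tips would look soluble beside novel relatives that kept their helices, and the reconstruction would turn the contrast into false gains and losses.

1. We will run TMHMM and SignalP directly on all unaltered sequences. This covers gene predictions that happen to match UniProt as well. Saved negatives for exact matches count as undetermined until this is done.
2. We will compare gene predictions with transcripts and with homologs found by BLASTP, because a truncated end can also remove an anchor.
3. A C-terminal helix following the protease domain will be coded as anchored. An N-terminal helix will be assessed as a possible signal peptide.
4. A complete sequence in which direct prediction finds no anchor will be coded as predicted soluble. An incomplete one without an anchor will be coded as missing data.

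Transitions will be inferred from this recoded matrix alone.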